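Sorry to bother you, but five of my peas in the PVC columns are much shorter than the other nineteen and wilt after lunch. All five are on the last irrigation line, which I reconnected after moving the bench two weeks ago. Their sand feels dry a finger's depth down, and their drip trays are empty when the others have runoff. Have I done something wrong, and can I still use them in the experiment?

Those five are almost certainly short of water because the last line isn't delivering properly. It may have been kinked or not fully seated during the move, which is easily done and easily fixed.

Water them slowly by hand today with their usual solution until they drain, and repeat an hour later, since dry sand can wet unevenly. Then run the irrigation and look for a closed valve, pinched tube or leaking joint. Open the end of the line to flush it, and collect one cycle in cups from these drippers and a few good ones. Volumes should agree within about 10%. Replace any blocked drippers, and if the whole line stays weak, supply it separately or keep watering by hand.

The wilting should stop within a day or two. If it continues in moist sand, check one plant for rotten roots.

They'll probably recover, but up to two weeks of drought means they are no longer comparable with the others, so I'd leave them out of the main analysis. Keep measuring them, record the fault and dates, and show your supervisor the results with and without them. Nineteen may well be enough, but if the five were mostly one treatment, resow it alongside fresh controls. In future, spread treatments across lines and repeat the cup test after any move.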